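Tethered hydroxyl radical probing maps where a protein, carrying Fe(II)-BABE on an engineered cysteine, contacts RNA. It is commonly done with purified components, but assuming that extract would spoil it rules out a useful condition. In dilute HeLa nuclear extract, PTB, a multidomain splicing regulator with loose sequence specificity, gives discrete, specific cuts in FAS pre-mRNA. The pattern resembles that from purified components, with better signal over background, though this comparison rests on a passing observation and the size of the gain is unknown.

One possible explanation is that RNA-binding proteins in the extract reduce nonspecific binding. Another is that the extract or its additives quench stray radicals. A benefit isn't established for other proteins, pre-mRNAs or nuclear extracts, so compare purified components side by side with extract plus ATP and creatine phosphate. Keep RNA and conjugate concentrations equal, and give each condition its own mock-conjugated, cysteine-free control.

These conditions work, though they aren't known optima:

1. Heat the RNA briefly to 95°C, add binding buffer (20 mM HEPES-KOH at pH 7.4, 100 mM KCl, 2.5 mM MgCl₂) and snap cool.
2. Assemble 33 µL reactions containing 0.1 µM RNA, 0.9 or 1.2 µM conjugate, 9% (v/v) nuclear extract, 1 mM ATP and 20 mM creatine phosphate.
3. Incubate for 30–45 minutes at 30°C, then chill for 5–10 minutes.
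4. Add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%. Cleave for 10 minutes on ice.
5. Stop with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol, and recover the RNA for primer extension.

Normalize lanes to invariant bands, then divide each band by its control. By convention, ratios of at least 2 are strong and 1.2–2 weak. Replicate weak cuts, because some vary.

Confirm that your cysteine variants remain active, and that mutating the probed domain or its RNA site reduces the cuts. Even strong contacts are sometimes unnecessary for regulation, and missing cuts don't prove that the protein cannot bind.

Avoid reticulocyte lysate, whose catalase consumes the peroxide. Don't count on every RNA giving a clear map. On slight evidence, PTB gives few strong cuts on a pre-mRNA whose long pyrimidine tracts bind many copies, possibly because they bind in alternative arrangements.

Use nuclear extract with ATP and creatine phosphate if cuts stand out reproducibly better that way. If purified components give equally clear cuts, they will do. If the pattern changes, validate the cuts with mutants before choosing.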